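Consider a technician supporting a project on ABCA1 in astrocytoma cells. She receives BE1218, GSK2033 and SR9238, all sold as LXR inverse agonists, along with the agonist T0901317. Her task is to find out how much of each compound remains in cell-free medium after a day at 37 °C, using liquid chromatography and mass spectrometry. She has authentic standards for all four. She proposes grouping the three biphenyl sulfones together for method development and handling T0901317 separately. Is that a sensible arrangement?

It is, and she should carry on. You will remember that grouping these same three compounds causes trouble when the group is supposed to predict what a promoter does. Close relatives can draw different coregulators to LXR, so BE1218 may partly switch ABCA1 on while the other two turn it down. Anyone building treatment arms for cells has to measure the direction of each response in those cells.

But look at what is in her tubes. There is medium and there is compound, with no cells and no transcription to measure. She is asking how much of a molecule remains, and her grouping makes no claim about receptor activity. Chemical resemblance is a reasonable starting point for choosing extraction and chromatography conditions.

So she develops a shared method for the sulfones, confirms that it distinguishes them, and calibrates each against its own standard in medium. She checks recovery, then divides each final concentration by its starting concentration and reports the percentage remaining. Reporter curves and coactivator assays would add nothing to that answer.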